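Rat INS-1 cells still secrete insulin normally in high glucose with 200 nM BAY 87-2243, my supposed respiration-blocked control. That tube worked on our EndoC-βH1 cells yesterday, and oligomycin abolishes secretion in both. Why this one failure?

My best bet is a species difference in drug potency. Your tube works on human cells, and oligomycin shows that INS-1 secretion still depends on mitochondrial ATP, so 200 nM probably isn't blocking rat complex I sufficiently. BAY 87-2243 can need tens of micromolar for a full block in mouse cells, possibly because its binding site differs from the human one. Rat cells may behave similarly, but that needs checking.

The quickest test is to measure oxygen consumption in INS-1 cells in your secretion buffer, titrating BAY from 10 nM to at least 20 µM, with matched DMSO and 1 µM rotenone as the reference. Watch for precipitation, and choose the lowest dose that abolishes FCCP-stimulated respiration, since basal respiration can overstate the block. Without a respirometer, compare BAY and rotenone in the secretion assay itself. If rotenone works and BAY needs much more or never does, the problem is the compound in these cells.

Also check whether exposure differed between the lines. A shorter preincubation, more BSA, or omitting the drug from the stimulation buffer could all leave a partial block. Preincubate for 30 to 60 minutes and keep it present throughout. Only if respiration is fully suppressed and secretion persists would I suspect leakage from damaged cells, which a low glucose plus BAY well and an LDH measurement would reveal.

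For your next experiment, use 1 µM rotenone or antimycin A as the respiration-blocked control, and include 30 mM KCl to show that the cells can still secrete.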